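A weak signal from versican's G1 end might seem to show that an aneurysmal aorta contains little of it. But if the extract is first enriched on a column that grips charged sugar chains, cleaved G1 fragments, which lack those chains, wash off early. The collected fraction misrepresents the tissue, as can happen whenever a procedure releases material in stages.

**Exercise**

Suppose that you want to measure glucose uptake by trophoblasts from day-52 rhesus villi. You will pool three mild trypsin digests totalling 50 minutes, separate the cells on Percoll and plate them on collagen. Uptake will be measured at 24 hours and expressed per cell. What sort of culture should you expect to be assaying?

**Solution**

The plan samples just one window of a gradual release. If cell types come free at different times, that window decides the culture's composition. The villi correspond to the loaded column, and the three digests to the collected fraction. Here, however, the missing material comes out later, which the analogy alone couldn't tell you.

Expect few cells and poor attachment. Only about two-fifths are likely to have the desired cytokeratin 7 (CK7)-positive, vimentin-negative phenotype. Most others carry both markers and are unidentified, so you could credit trophoblasts with another population's uptake.

On one laboratory's evidence, rounds 4–8 give far more cells, over 90% pure after Percoll and plating, with very little stroma. Set the first three digests aside and run five more, each for 30 minutes in 0.2% trypsin at 37 °C with agitation. Add serum to 10% to each harvest, then pool, filter, separate and plate. Confirm at least 90% CK7-positive, vimentin-negative cells before measuring uptake.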